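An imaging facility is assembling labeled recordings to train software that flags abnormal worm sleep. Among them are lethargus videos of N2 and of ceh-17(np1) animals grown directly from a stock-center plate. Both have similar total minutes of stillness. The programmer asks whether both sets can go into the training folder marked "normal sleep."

Sleep totals reflect a strain's entire genome and can conceal abnormal bouts.

**1. What could be hidden here?**

This stock carries fln-2(ot611). That or another variant masks a quiescence deficit that outcrossing reveals.

**2. What should precede labeling?**

Genotype fln-2 in all strains, backcross to verified wild type while retaining np1, and record all three lines together. Compare how sleep duration rises with preceding motion duration, grouping bouts by animal.

**3. Do the stock videos belong under "normal"?**

No. That relationship is impaired in both backgrounds, so the software would learn to accept defective sleep.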